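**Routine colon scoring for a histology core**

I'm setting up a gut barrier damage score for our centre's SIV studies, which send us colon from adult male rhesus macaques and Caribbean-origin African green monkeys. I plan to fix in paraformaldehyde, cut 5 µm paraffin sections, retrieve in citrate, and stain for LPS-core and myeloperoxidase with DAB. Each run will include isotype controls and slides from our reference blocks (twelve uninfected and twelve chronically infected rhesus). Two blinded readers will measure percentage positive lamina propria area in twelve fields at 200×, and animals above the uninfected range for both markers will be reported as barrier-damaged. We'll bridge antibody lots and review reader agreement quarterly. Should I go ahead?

This score has two parts to examine, the staining and the threshold that turns it into a diagnosis. On the staining side, luminal bacteria could inflate the LPS-core signal, but scoring only lamina propria limits that. Endogenous peroxidase could develop DAB, although routine quenching should handle it and the isotype slides would expose a failure. Reference slides and lot bridging cover drift. Myeloperoxidase is well conserved among these primates, so outright failure of antibody recognition seems unlikely.

Now let's look at where the threshold comes from. Every reference animal is a rhesus macaque, yet we will also classify African green monkeys. That assumes healthy colon has the same background of bacterial products and myeloperoxidase-positive cells in both species. Nothing here establishes that. Their gut flora, resident phagocytes and clearance of bacterial material may differ, and an LPS-core antibody will not recognise every bacterial community equally.

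If healthy green monkeys sit above the rhesus range, we would label normal animals as damaged. If they sit well below it, we could miss a real increase. Requiring both markers does not resolve this, because bacterial products recruit neutrophils and the two can shift together. Readers could agree perfectly while applying the wrong boundary.

This matters especially because green monkeys are natural SIV hosts that generally preserve their gut barrier during infection, whereas rhesus typically do not. A baseline difference could therefore masquerade as, or conceal, the very contrast the centre is likely to study.

I would go ahead for rhesus, with one change before classifying green monkeys. We should establish a separate range from uninfected adult male Caribbean-origin animals, comparably housed and identically processed, and include their slides in the runs. Until then, their results should be percentage areas without a damage label. I am confident the shared threshold creates a real risk of misclassification, though I cannot predict its size or direction.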